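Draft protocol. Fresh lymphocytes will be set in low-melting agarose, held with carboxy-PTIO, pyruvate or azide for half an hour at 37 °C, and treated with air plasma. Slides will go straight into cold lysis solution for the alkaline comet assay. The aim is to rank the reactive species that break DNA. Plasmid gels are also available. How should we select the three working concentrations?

Comments. Repair after exposure is the familiar concern, but immediate cold lysis leaves little time for it.

What matters more is that the probes sit on living material whose injury is the readout. A dose chosen for potency alone may add injury and conceal its own benefit. The species targeted by your harshest scavenger would then rank too low.

Carboxy-PTIO shields plasmid but can, unaided by plasma, produce roughly 60% damage in embedded lymphocytes. Laboratories using other cells have found it benign, so let your own controls decide.

1. Test each scavenger and solvent on unexposed, embedded lymphocytes for the full incubation, alongside buffer and a positive control.
2. Where damage exceeds buffer beyond replicate variation, lower the concentration or shorten the incubation.
3. Confirm that the revised condition protects plasmid, and replace any compound with no harmless, effective dose.
4. Keep scavenger-only slides in every run, and interpret a lack of protection only when they are clean.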